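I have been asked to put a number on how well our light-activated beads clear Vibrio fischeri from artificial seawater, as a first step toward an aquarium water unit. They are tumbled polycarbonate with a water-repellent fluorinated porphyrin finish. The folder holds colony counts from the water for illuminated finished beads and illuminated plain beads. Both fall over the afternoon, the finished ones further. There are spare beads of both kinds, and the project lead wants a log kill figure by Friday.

Above all, I need to run the finished beads in darkness. That tells me what the surface actually in the unit removes without light. Plain polycarbonate cannot tell me, because the finish has replaced it. Although I might expect a water-repellent layer to catch more cells, a fluorinated one can remove almost all the loss seen on rough plastic. Deducting the plain beads would then shortchange the dye.

I will set up finished and plain beads, lit and dark, in triplicate, with the same roughness, packing, aeration, temperature and sampling times. Each vessel gives log10(starting count / ending count). I will take lit minus dark for the finished beads, then subtract lit minus dark for the plain ones, which covers lamp damage and heating. This treats the losses as independent.

If both the finished dark loss and the plain difference are near zero, I can report the full reduction. The low adhesion is known from one strain and coating in buffer, so seawater may differ. A sizeable dark loss means recovering and plating the bead-bound cells to compare total survivors.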